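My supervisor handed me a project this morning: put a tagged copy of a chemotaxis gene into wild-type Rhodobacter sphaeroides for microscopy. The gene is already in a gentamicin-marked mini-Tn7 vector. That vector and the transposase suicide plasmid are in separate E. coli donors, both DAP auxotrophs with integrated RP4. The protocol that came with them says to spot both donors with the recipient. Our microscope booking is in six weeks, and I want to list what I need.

The detail that matters is the recipient. In wild-type R. sphaeroides, this triparental mating can give no colonies, even with RP4 in both donors. I should make two changes now.

The first is a fourth strain carrying the conjugal helper pEVS104. It looks unnecessary, and the mechanism is unknown, but it improves recovery. I want a DAP auxotroph so that I can remove it along with the donors.

I will wash everything, adjust to OD600 3, and combine 1 mL recipient with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. After spinning at 4,000 × g, I will spot the cells on antibiotic-free DAP agar at 30°C. These are only starting conditions, so I will set up several matings, some for four hours and some overnight.

Each spot then goes into 1 mL. I will spread dilutions and the concentrated remainder on Sistrom's medium with gentamicin and no DAP, and count recipients without antibiotic. Dividing resistant CFU by total recipient CFU gives the frequency. Multiplying that by recipients plated predicts my next yield.

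The second change is to have transposase waiting in the recipient, which helps substantially, probably because a suicide plasmid expresses it too briefly. This takes an extra round of construction, so I will start this week. I will introduce a pBBR1 plasmid constitutively expressing tnsABCD, grow the strain under its selection, 25 µg/mL spectinomycin, and mate in the transposon. A day of unselected growth should cure about a third of the cells, so patching twenty colonies ought to suffice.

Neither change rests on much evidence, so my own counts will be the check. Before imaging, I will confirm the junction by PCR and measure expression. I need a near-consensus σ70 promoter if the vector uses lac, which is reportedly inactive here. Finally, I will compare growth with the parent in our imaging medium, since integrants may lag slightly in minimal medium.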